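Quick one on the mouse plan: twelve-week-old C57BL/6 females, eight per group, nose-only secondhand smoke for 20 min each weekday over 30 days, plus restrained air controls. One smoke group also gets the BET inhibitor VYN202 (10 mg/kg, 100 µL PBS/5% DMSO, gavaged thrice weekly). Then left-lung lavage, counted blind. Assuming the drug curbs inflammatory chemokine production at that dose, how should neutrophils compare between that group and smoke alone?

Neutrophils should be lower in the VYN202 group than with smoke alone, probably landing somewhere between the smoke and air values.

Repeated smoke exposure prompts airway epithelium and alveolar macrophages to make chemokines such as CXCL1 and CXCL2, which draw neutrophils out of the blood through CXCR2. BET proteins support transcription of many of these inflammatory genes. If the drug curbs chemokine production as you assume, fewer neutrophils will enter the airspaces. Because they survive there for only hours to a day or two, their numbers depend on continued recruitment, so a weaker signal should show up readily in the lavage. I would expect partial suppression, since dosing is intermittent and other attractants, including leukotriene B4 and C5a, can still contribute.

I did wonder about the gavage and DMSO, since only the treated mice appear to receive them. To explain the drop, they would have to suppress lung recruitment appreciably on their own. Each dose contains 5 µL of DMSO, roughly 0.3 g/kg for a 20 g mouse, given only three times a week. That is a low, routine vehicle exposure, and a brief gavage adds little to the weekday restraint that every group already undergoes. Neither is likely to change the direction of this comparison.

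Lavaging only the left lung reduces the total yield in all groups alike, so the comparison holds. Express the result as absolute neutrophils recovered, calculated from the total cell count and the differential, because macrophages may fall too and make the percentage understate the effect. Air controls should have almost entirely macrophages with very few neutrophils, smoke alone should give the most neutrophils, and VYN202 should bring that count back toward baseline.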